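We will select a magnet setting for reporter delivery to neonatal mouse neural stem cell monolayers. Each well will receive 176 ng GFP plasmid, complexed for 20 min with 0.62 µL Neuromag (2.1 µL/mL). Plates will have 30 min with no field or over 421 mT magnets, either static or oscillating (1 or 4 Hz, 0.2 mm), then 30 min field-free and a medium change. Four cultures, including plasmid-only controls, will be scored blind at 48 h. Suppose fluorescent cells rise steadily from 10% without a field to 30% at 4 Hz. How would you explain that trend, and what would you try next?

I'd start with how much DNA reaches the cells. Your figures imply about 0.3 mL per well, and in an hour without a field only some of the complexes will settle or diffuse through that depth. A static magnet draws them onto the monolayer within minutes. Oscillation adds small sideways forces, which could spread the particles across membranes and encourage endocytosis. Heating is negligible at 1–4 Hz.

The cationic particles could also damage membranes, particularly when concentrated by a magnet, and so alter survival or self-renewal. However, to turn 10% into 30% through cell loss alone, you would have to lose two-thirds of the cells, almost all of them nonexpressers. That would be conspicuous, and toxicity is more likely to affect the heavily loaded cells. With a low dose and a medium change after an hour, I wouldn't expect it to explain the trend.

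Your plasmid-only wells also don't control for any fluorescence from the particles or the cells' response to them. That background would have to resemble GFP in a fifth of the cells, whereas retained particles or stressed lysosomes should look punctate, unlike the bright, diffuse GFP signal at 48 h. This seems unlikely too.

I would read the trend as a real improvement in transfection, with the field increasing contact and oscillation probably increasing uptake, although these counts alone don't establish that mechanism. Take 4 Hz as your working setting. Since it is the highest frequency tested, next compare it with about 6 and 8 Hz if the device allows, then vary amplitude or complex dose separately. At the best setting, confirm total cell number, viability, nestin or Sox2 expression, and subsequent sphere formation and differentiation, choosing the condition that yields the most healthy GFP-positive stem cells.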